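Rescue a citrate export block with citrate rather than acetate

In primary human airway basal cells at an air-liquid interface, knocking down the mitochondrial citrate carrier SLC25A1 reduces ciliated differentiation. ACLY turns exported citrate into acetyl-CoA, so the obvious rescue is to make acetyl-CoA from acetate through ACSS2. Instead, ACSS2 overexpression plus 2 mM acetate, added to medium already containing 1.8 mM, reduces ciliated differentiation below knockdown alone. Yet ACSS2 does raise total acetyl-CoA in basal cells, with no further rise from the extra acetate. Higher acetyl-CoA is therefore not evidence of rescue.

Ciliated differentiation in these cells requires both citrate export and ACLY. The bypass may fail because ACSS2 and ACLY supply functionally distinct acetyl-CoA pools, but this isn't proven, and ACSS2 overexpression could itself be harmful. SLC25A1 knockdown also lowers H3K27 acetylation and accessibility at the ciliated lineage gene FOXJ1, a likely but unproven link between citrate and cell fate.

Airway basal cells barely express SLC13A5, the plasma membrane transporter that admits citrate. To rescue the knockdown, express SLC13A5, add citrate to the medium, and confirm that intracellular citrate rises. Expect a partial recovery of ciliated differentiation with both, and none with the transporter alone. To tie the defect to transport, re-express wild-type SLC25A1 alongside the transport-dead R282H mutant at similar protein levels. The wild type rescues and the mutant does not. Judge rescue by ciliated area and FOXJ1 mRNA at about three weeks.

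These rescues work for SLC25A1 knockdown in airway cultures, and they are the place to start for export blocks in similar systems. ACLY knockdown or inhibition with BMS-303141 also impairs ciliated differentiation, but citrate and the carrier act upstream of ACLY, so don't expect them to overcome that block. Don't assume that the acetate bypass either helps or harms with ACLY loss, other cell types, intact airways, lower ACSS2 doses or acetate-poor media. It remains a reasonable tool wherever it demonstrably restores the outcome you care about.

Before interpreting an acetate bypass, put ACSS2 or empty vector into both scramble and knockdown cells from the same donors, matching viral load and acetate, and score differentiation. If ACSS2 also harms the scramble cells, lower its dose and draw no conclusion about separate pools. A failed bypass alone does not rule out an acetyl-CoA mechanism.

When you need a metabolite rescue for lost citrate export, use SLC13A5 plus citrate, and don't assume that ACSS2 and acetate will substitute.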